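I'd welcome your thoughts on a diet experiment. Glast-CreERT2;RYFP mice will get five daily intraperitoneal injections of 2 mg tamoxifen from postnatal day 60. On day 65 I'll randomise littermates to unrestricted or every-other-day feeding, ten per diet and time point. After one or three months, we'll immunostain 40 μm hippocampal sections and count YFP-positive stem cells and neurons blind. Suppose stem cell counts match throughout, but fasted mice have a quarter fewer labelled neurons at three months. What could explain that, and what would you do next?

My first question is whether fewer labelled neurons could simply reflect less labelling. That would require roughly a quarter less recombination in the fasted group. But these are littermates given identical tamoxifen before randomisation, and the label is permanent and inherited. Tamoxifen lingers for a few days into the diet, yet most recombination should already have occurred. Matching YFP-positive stem cell counts also argue against a difference of that size, so I would dismiss this explanation.

I also wonder whether fasting could change dentate volume enough to distort counts per section. Adult brain size is largely spared by this kind of regimen, so a 25% artefact seems unlikely, particularly with sampling along the whole gyrus.

That leaves the steps between stem cell and neuron. An unchanged pool can yield fewer neurons if its cells activate less often, their intermediate progeny divide less, more young cells die, or fewer mature as neurons. Because labelled neurons accumulate and take weeks to mature, a steady deficit could be inconspicuous at one month and clear at three.

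I would read this as a real reduction in net neuron production with the stem cell pool maintained. Next I would stain spare sections from both time points for Ki67 or MCM2 in YFP-positive radial stem cells, Tbr2 for intermediate progenitors and doublecortin for immature neurons, looking for the first stage that falls. An EdU pulse, with collection after a few hours and about four weeks, would then separate reduced birth from poorer survival.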